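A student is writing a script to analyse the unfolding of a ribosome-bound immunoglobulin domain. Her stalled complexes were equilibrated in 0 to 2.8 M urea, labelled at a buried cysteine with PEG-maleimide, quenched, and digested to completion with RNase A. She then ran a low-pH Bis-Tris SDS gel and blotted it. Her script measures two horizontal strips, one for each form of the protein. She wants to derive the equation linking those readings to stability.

The first requirement is that each strip captures the same species in every lane. This can fail for intact peptidyl-tRNA, which may run faster following intermediate urea exposure. Her samples were fully digested before loading, however, so the tRNA responsible is gone. The free chains should run level, and horizontal strips are appropriate.

For a two-state domain, let the unfolding free energy fall linearly with denaturant, so that ΔG = m(C − [urea]), where C is the midpoint and m the denaturant dependence. The ratio of unfolded to folded chains is then K = exp[m([urea] − C)/RT], and the unfolded fraction is K/(1 + K).

Unfolding exposes the cysteine. Allowing for a folded baseline a and an amplitude b gives f = a + bK/(1 + K). She measures f as labelled/(labelled + unlabelled), using background-corrected signals in the linear range.

Her concentrations all lie below about 3 M, above which ribosome dissociation becomes a concern. Given this narrow span, she should fix m at the isolated domain's value, assuming it is unchanged, then fit C and report mC.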